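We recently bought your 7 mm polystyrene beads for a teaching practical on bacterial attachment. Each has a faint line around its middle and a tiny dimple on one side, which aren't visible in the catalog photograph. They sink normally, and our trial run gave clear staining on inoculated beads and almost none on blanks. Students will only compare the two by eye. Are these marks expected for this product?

Yes, those sound like normal molding marks. The line is where the mold halves meet, and the dimple is where the plastic was injected. They may hold a little extra stain, so ask students to compare overall color. With clear staining and nearly clean blanks in your trial, the beads are fine to use as they are.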